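Dear student,

What gets lost when unlike things share one number? The Canadian FRAX calculator predicts fractures, but records earlier ones only as yes or no. Someone with several old breaks is grouped with someone who has had one, and the extra risk disappears into the common estimate.

Or consider a milled drug suspension. Some crystals grow into needles, probably at the expense of smaller ones, while the measured average size stays reassuring because small particles still prevail. Both summaries conceal something large in one part of the whole. This brings me to your peppers.

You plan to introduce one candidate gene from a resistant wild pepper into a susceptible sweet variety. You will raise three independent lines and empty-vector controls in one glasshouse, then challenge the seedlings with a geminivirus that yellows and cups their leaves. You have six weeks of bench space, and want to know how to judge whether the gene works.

An overall sickness rating would be another such summary. Stubborn cupping could stand in for the ordinary patients or small particles, concealing a big change in colour, and you would call a good gene weak. FRAX can be repaired with known multipliers, but you have none, so you must observe the parts.

In Arabidopsis, a single gene can bring virus down tenfold or more and suppress yellowing with little effect on leaf shape. Check whether pepper shows such a split. Give yellowing and cupping their own blind scores, from 1 to 5, on ten plants per line at several dates. Measure viral DNA in young leaves by qPCR. Look for reproducibly lower load and at least one reduced symptom relative to susceptible controls, and don't insist on the wild parent's health.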